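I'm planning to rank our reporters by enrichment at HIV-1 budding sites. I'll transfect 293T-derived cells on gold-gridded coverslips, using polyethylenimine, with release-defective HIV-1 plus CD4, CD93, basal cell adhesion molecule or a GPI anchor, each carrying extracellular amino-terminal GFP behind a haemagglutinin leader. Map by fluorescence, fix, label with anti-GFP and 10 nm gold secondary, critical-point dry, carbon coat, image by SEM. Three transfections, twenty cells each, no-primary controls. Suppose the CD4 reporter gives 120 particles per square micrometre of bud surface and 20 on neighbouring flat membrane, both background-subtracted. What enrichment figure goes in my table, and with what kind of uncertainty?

Enrichment is the gold density on buds divided by that on neighbouring flat membrane, so 120/20 = 6. Both densities are already background-subtracted, and taking the ratio within each cell largely cancels differences in expression and overall labelling efficiency.

Could GFP change where CD4 sits? That would matter if the number were offered as a measurement of native CD4. Here the things being ranked are the reporters themselves, all carrying the same tag and leader and detected with the same antibody. Any effect of GFP is part of the construct being measured, so the ratio stands.

The independent replicates are the three transfections, since the twenty cells within each share a preparation and staining run. Calculate each cell's ratio, average the log ratios within each transfection, and take the mean and standard deviation of those three values. The 95% confidence interval is that mean plus or minus 4.30 times the standard deviation divided by √3, converted back to a fold change. Treating sixty cells or all the gold particles as independent would overstate the precision. The two densities alone cannot supply the interval's width, which has to come from the replicate data.

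The table entry is **6.0-fold enrichment for the GFP-CD4 reporter**, with a 95% confidence interval calculated on the log scale from the variation between transfections (n = 3, twenty cells each).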